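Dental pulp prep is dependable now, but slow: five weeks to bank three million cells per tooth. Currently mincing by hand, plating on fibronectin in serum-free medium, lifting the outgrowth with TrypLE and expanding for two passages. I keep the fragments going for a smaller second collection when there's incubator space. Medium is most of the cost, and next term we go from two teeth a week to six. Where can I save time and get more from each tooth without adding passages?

Your easiest gain is to make the second collection routine. At each harvest, move the fragments to fresh fibronectin, where they usually grow out faster than the first time. Try for three rounds, banking each at the same passage number. Keeping them in six-well plates saves medium and incubator space.

If they currently stay in the harvested dish, that may be why the second collection is smaller, as TrypLE can strip fibronectin and serum-free medium may not replace it. To leave them in place, rinse and recoat with 10 µg/mL fibronectin for 30 minutes at 37°C after each harvest. The gain in pulp is uncertain, so check it against plain refeeding.

Extra rounds raise yield, but to shorten the five weeks, I'd try a partial digest. Give the minced pulp about 3 mg/mL collagenase I and 4 mg/mL dispase for 20 to 30 minutes at 37°C, wash twice because your medium won't stop the enzymes, and plate both the released cells and the softened fragments. Split three or four pulps between this and your current method before term, comparing days to bank and millilitres of medium per million cells. If attachment suffers, stay with plain explants.

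Cut pieces to about 1 mm and use barely enough medium to cover them overnight, since floaters yield nothing. Feed sparse cultures twice weekly, then expand from 3,000 to 5,000 cells per cm², harvesting at 80 percent confluence. With more starting cells, you may reach three million a passage earlier.

Batch your coating and feeding on fixed days, and check doubling time, markers and differentiation in the later collections before treating them as equivalent.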